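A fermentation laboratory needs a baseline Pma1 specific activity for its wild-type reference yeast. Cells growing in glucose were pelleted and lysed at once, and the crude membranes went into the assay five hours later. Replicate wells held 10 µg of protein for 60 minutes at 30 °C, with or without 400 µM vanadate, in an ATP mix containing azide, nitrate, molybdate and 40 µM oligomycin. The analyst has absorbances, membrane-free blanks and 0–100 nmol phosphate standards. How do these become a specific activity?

A hasty result would credit Pma1 with all the phosphate in a well, although some comes from the ATP stock, spontaneous hydrolysis and other enzymes. The right calculation follows from listing the sources.

Let m be the protein mass, t the time and C the phosphate in the blank. Let P be the specific activity of Pma1, B that of enzymes sensitive to both vanadate and oligomycin, and R that of enzymes resistant to both. In general, a well without either inhibitor contains

N = C + (P + B + R) × m × t.

With vanadate, it contains

Nv = C + R × m × t.

The difference therefore measures P + B. This becomes badly misleading when P collapses. Starving cells cuts it by roughly 80%, storing membranes frozen cuts it by roughly 50%, and the combination can leave B as the only detectable term.

Here, growing cells were lysed at once and assayed within hours, so neither cause of collapse is present. The mix also removes B from both sets of wells, because it contains oligomycin and the strain has no resistant transporter variant. The ordinary vanadate difference is thus the right measure:

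P = (N − Nv) / (m × t).

1. Fit the standard curve and confirm that the samples fall within its linear range.

2. Convert each absorbance to nmol phosphate and subtract the matching blank.

3. Average the replicates for each condition, and subtract the mean with vanadate from the mean without it.

4. Divide by 0.010 mg × 60 minutes, which is 0.6, to obtain nmol/min/mg.

5. Find the standard error by adding the squared standard errors of the two means, taking the square root and dividing by 0.6.

6. Report the value with the assay temperature and pH, since Pma1 works fastest near pH 6.

The result can serve as the baseline without any allowance for handling losses.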